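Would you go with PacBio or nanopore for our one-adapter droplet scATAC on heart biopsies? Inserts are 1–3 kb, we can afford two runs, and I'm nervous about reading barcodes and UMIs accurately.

I'd go with nanopore, on PromethION R10.4.1 flow cells, because scATAC is usually limited by fragments per cell. At your insert size, expect roughly 40 to 80 million reads per flow cell, against 5 to 10 million from a Revio SMRT Cell. Across 3,000 nuclei, that is about 20,000 versus 2,500 reads each, before filtering and deduplication.

Barcode accuracy is manageable. Super-accuracy basecalling gives around 99% per base, and whitelist correction rescues most barcode errors. If your beads have no whitelist, build one from the abundant barcodes. A one-adapter droplet prep should also give you a barcode at each end of many reads to cross-check, although droplets with several beads can produce recurring mismatched pairs. With barcoding by droplet PCR, most of those reads should carry the same UMI twice too, probably because strands fold back and copy their own tag. Check that in your first run, and let closely matching copies correct each other. Still deduplicate on cell barcode and both insertion sites, since UMIs added during PCR can change between cycles.

Use the V14 ligation kit with 100 to 200 fmol of library, about 130 to 260 ng at 2 kb. Wash with Short Fragment Buffer, since the long version depletes DNA below 3 kb, and load about 35 to 50 fmol. Keep the raw signal files, leave read splitting on, and split any remaining concatemers at internal primers before calling barcodes.

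Spend the first run on one or two representative biopsies, and check barcode recovery, TSS enrichment and unique fragments per nucleus. Use the second for more depth if duplication is low, or more biopsies if it is high. Heart is packed with mitochondria whose DNA tagments readily, so wash the nuclei well and compare preps by mitochondrial versus nuclear qPCR before committing a flow cell.

PacBio is the better choice if you have only a few hundred nuclei, need confident variants from individual reads, or have barcodes too closely spaced to correct. In that case, ask the facility about concatenating inserts, which can raise yield severalfold but needs adapting for molecules with identical ends.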